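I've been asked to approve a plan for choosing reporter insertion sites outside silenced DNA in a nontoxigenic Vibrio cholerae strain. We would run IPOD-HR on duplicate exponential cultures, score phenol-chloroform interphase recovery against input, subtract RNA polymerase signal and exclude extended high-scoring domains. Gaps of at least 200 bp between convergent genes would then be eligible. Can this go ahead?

The plan treats absence from a collected fraction as absence from the sample. That fails whenever one variety of the target prefers a fraction that gets thrown away. I remember it from defatting lipid extracts, where ceramides partly escape into the discarded hexane and the tissue seems poorer in them than it is.

Here the escapees would be silencer-coated fragments. They would pass our screen as free DNA, and we might put the reporter into exactly the surroundings we meant to avoid.

For V. cholerae the omission is known. AT-rich acquired regions overlapping H-NS binding often show sustained depletion, probably because the complexes partition away from the interphase. Our exclusion list would capture the other silent class, GC-richer and enriched for metabolic genes. Before approving, I'll ask for a second round of calling on inverted scores with new thresholds. Negative domains must have low polymerase occupancy and appear in both cultures' unsubtracted IPOD-versus-input tracks. We'll then choose sites outside both classes.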